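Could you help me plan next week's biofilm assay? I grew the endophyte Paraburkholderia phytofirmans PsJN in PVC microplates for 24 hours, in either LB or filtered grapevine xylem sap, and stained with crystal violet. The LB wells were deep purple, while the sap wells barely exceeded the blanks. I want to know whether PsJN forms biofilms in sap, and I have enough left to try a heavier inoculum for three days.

Test the surface first. PVC lacks the vessel wall's cellulose, so your negative could reflect poor attachment. Dissolve carboxymethyl cellulose–dopamine conjugate in water at 20 mg/mL, add 20 µL of 1 M NaOH per mL, coat glass overnight at 37°C, and rinse three times. Compare stained area on coated and bare glass in both media, with matched cell-free blanks, and measure growth separately. Coverage in sap may rise severalfold, but evidence is thin and the coating is untested for PsJN or on PVC, so let your controls decide.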